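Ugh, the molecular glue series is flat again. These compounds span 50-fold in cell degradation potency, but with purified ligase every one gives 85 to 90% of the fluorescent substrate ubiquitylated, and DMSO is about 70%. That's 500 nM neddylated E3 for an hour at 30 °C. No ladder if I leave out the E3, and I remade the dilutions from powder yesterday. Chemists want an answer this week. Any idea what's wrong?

Your assay is almost certainly saturated. With DMSO already at 70%, even weak glues hit the ceiling.

Try 5, 15 and 50 nM E3 with substrate in excess, sampling at 2, 5, 10 and 20 minutes, using DMSO and your best and worst compounds. Precharge the E2 to avoid a lag. Pick conditions where DMSO gives 5% or less and the best glue about 30%, then run dose responses across the series, since one high dose can also flatten the ranking.

If they still look alike, measure ternary complex formation by TR-FRET or polarization. If that's flat too, the cellular spread may reflect permeability, stability or serum binding.

For now, tell the chemists that these conditions couldn't distinguish the compounds and the rerun should take two or three days.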